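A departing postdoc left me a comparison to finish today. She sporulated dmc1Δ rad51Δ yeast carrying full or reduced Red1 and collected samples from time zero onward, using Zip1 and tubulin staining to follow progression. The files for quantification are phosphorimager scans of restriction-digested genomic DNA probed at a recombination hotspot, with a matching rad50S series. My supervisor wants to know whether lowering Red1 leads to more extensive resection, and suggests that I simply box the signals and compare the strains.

Low Red1 makes me pause over what the signal is. If I were summing Rfa2 fluorescence over spread nuclei, I would worry about RPA clumps in DAPI-poor regions. They grow more frequent as Red1 declines and occur without resection, so they could exaggerate the very difference I am seeking.

These scans, however, show a probe hybridized to extracted DNA. Protein clumps contribute nothing to them, and the staining was used only for staging. I can quantify the blots in the ordinary way.

1. I will check that the scans are unsaturated and that the time-zero lanes show complete digestion, since partial digests also give slow bands.
2. I will use her staging records to choose comparable prophase samples. Cells with little Red1 can escape arrest, which makes late times harder to compare.
3. In each lane I will locate the parental fragment, the break fragments and any bands above the parental one. Resection smears break fragments downward, while longer tracts destroy restriction sites and give the upper bands.
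4. I will box the upper bands and the whole lane, using consistent boundaries, and subtract membrane background from both.
5. I will divide upper-band signal by whole-lane signal to allow for loading. From that fraction I will subtract the same culture's time-zero fraction.
6. I will measure break fragments as a fraction of lane signal in the rad50S series, where breaks accumulate unresected. This helps me distinguish a change in break number from a change in processing.
7. I will plot the corrected upper-band fraction against time for each culture, with break levels alongside.

If the reduced-Red1 strain has more upper-band signal without more breaks, I will report more extensive resection at this hotspot. My supervisor's suggestion is sound, and I can begin with the files I have.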